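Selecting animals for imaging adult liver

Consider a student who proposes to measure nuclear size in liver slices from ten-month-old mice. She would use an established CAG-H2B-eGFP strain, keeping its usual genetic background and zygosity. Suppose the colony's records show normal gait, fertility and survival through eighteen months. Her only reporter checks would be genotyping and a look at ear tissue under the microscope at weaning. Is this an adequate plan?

A check at weaning shows whether a reporter is expressed, but it cannot show whether the animal will stay well. That distinction matters for newly made lines. In pigs, one randomly integrated CAG-H2B-eGFP construct can give well-labeled newborns that develop disabling neurological disease at three to five months, for reasons not fully resolved. New pig lines are consequently made by targeting one ACTB allele, and their founders are followed to maturity.

The student's mice already have that kind of follow-up. Animals of the same strain, background and transgene dose remain healthy well past her ten-month endpoint. A disorder in pigs does not outweigh direct knowledge of the very line she will use, and rebuilding the reporter would consume animals without solving any problem.

Her remaining task is to establish that each mouse carries and expresses the label, for which early screening is well suited. She should genotype at weaning, confirm uniform nuclear fluorescence and provide ordinary welfare monitoring as the mice age. The plan is sound, and she should carry it out as written.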